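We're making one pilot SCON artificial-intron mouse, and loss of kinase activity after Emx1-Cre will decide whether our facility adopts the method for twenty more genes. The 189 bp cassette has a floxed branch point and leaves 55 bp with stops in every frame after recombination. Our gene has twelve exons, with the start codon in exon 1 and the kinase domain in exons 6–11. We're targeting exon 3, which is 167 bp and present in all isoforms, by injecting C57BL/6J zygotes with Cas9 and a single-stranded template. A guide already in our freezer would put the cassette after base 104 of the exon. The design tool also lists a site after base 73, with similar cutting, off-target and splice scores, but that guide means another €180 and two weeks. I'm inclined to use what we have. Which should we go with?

The freezer guide splits exon 3 into pieces of 104 and 63 bases, while the alternative gives 73 and 94. Very short exons can be skipped, which would weaken the allele before Cre, but all four exceed the roughly 50 bases below which that becomes a particular concern, and the splice scores are similar. Both sites affect every isoform and lie upstream of the kinase domain, with ample downstream junctions for nonsense-mediated decay. None of this separates them.

After Cre, the intended transcript retains the 55 bases and terminates there. Those stops work only if they stay in the message, however. Skipping all of exon 3 would remove them, but losing 167 bases shifts the frame, so either design should still give a null.

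Deleting the branch point disables the cassette's acceptor but leaves its donor, which could splice directly to exon 4, an outcome on which labs' findings differ. That would discard the stops along with the downstream piece of exon 3. With the freezer guide, the loss is 63 bases, exactly 21 codons, giving a message that escapes decay and encodes the entire kinase domain. With the alternative, the loss is 94 bases and the frame shifts.

How often this splice would occur is unknown, as is whether the shortened protein would be stable and active. But if even a fifth of transcripts took that route and made functional enzyme, the residual activity could spoil the pilot, especially against the background from cells that Emx1-Cre does not recombine. Nothing stated excludes that level, and the donor was designed to be efficient. Against this risk, €180 and two weeks are small beside months of breeding and a decision covering twenty genes.

Order the new guide and insert after base 73. Failure at base 104 is only a risk, but confidence is high that base 73 is the better design.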